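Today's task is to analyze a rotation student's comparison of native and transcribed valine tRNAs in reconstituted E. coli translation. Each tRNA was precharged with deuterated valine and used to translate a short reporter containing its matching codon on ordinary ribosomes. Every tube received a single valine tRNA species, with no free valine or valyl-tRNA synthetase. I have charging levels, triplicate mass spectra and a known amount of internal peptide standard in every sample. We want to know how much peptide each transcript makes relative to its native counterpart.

Seeing native tRNAs, transcripts and isotope labels together makes me think about codon invasion. That happens when isoacceptors share a reaction and a strong native tRNA takes a weaker transcript's codon through a mismatch. It is the reason to favor an all-transcript set with hyperaccurate ribosomes when dividing a codon box.

These tubes each held just one valine tRNA. No rival isoacceptor was there to invade, and the question concerns output alone. The ordinary yield comparison is therefore right, and I have no reason to change the ribosomes or rebuild the tRNA set.

I will first check that the paired reactions received equal amounts of charged tRNA. For each spectrum, I will divide the product intensity by the standard intensity. I will average the triplicates, divide the transcript's mean by the native tRNA's mean for the same reporter, and report that ratio with its uncertainty. A lower value means that the transcript made less peptide under these conditions. I will label the table as yields for tRNAs supplied individually and send it on.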